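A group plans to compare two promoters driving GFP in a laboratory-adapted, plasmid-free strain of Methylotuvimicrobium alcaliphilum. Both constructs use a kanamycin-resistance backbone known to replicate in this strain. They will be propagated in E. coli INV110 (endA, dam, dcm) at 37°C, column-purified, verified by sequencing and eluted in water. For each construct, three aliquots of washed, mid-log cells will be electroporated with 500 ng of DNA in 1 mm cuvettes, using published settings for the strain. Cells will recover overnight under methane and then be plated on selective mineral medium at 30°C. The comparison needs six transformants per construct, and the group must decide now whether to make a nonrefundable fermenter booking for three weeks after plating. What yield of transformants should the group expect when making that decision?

I start with what the group needs. Three aliquots use 3 × 0.5 = 1.5 µg per construct, so six transformants require 6 ÷ 1.5 = 4 colonies per µg. That looks easy if a working protocol gives even hundreds per µg, but I need to know whether such an efficiency would carry over.

The backbone replicates in this strain, and there is no resident plasmid to compete with it. The endA host, column purification and elution in water argue against degraded or salty DNA. Sequencing excludes construction errors, and overnight recovery should allow kanamycin resistance to develop. A strong promoter could burden cells, but that would probably affect only one construct.

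What remains is methylation. INV110 yields DNA lacking Dam and Dcm marks, and sequence verification says nothing about how the recipient will treat it. Using such DNA helps when the recipient attacks methylated sequences. It can do the opposite when the recipient has a restriction enzyme that those marks would block, such as one cutting unmethylated GATC. Being laboratory-adapted and plasmid-free does not remove chromosomal restriction systems. Published pulse settings get DNA into the cell, but the accompanying yield applies only to DNA prepared in a comparable way.

I cannot tell from these facts which way this strain will respond, so restriction is a risk rather than an established fault. Its possible size matters, though. An illustrative 200 colonies per µg would give 200 × 1.5 = 300 transformants, whereas a hundredfold penalty would leave 300 ÷ 100 = 3. All three aliquots would share that penalty, so replication offers little protection. Colony growth, verification and seed culture would also leave little time to repeat the transformation within three weeks.

I would plan for a low yield, possibly zero to a few colonies per construct, and not make the nonrefundable booking now. I am unsure of the actual count, which could prove ample, but fairly confident that six cannot yet be relied upon. The group should electroporate the same constructs prepared from a dam-positive, dcm-positive host in parallel, and book once six verified transformants of each are growing.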